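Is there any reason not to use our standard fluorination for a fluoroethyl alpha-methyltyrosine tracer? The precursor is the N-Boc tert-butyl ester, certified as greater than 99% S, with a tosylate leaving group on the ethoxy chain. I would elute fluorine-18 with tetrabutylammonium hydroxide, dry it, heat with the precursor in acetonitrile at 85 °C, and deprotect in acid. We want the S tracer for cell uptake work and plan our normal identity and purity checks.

Start by looking at what is attached to the alpha carbon. Yours carries a methyl group where ordinary tyrosine has a hydrogen, and it is the molecule's only stereocenter. That makes your standard procedure suitable.

Boc protection and hot, basic fluoride do cause trouble for tyrosine-type esters that have an alpha proton. With hydroxide, a Boc tert-butyl ester of that kind loses around 20 points of enantiomeric excess, and a Boc methyl ester ends up close to racemic, most likely because base removes that proton. For those tracers, one would favor an N-trityl tert-butyl precursor, or use tosylate elution to reduce the loss from a Boc tert-butyl ester, and run chiral HPLC before and after labeling.

Your stereocenter cannot enolize, and substitution takes place at the far end of the side chain. The product will therefore retain the enantiomeric purity of your precursor. You can work through the synthesis in the normal order.

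1. Match the precursor lot to its certificate, since the starting purity determines what you get out.
2. Condition the QMA cartridge as you normally do, and trap the fluoride.
3. Elute with your usual amount of tetrabutylammonium hydroxide.
4. Dry the fluoride thoroughly, because residual water suppresses substitution.
5. Add the precursor in anhydrous acetonitrile and heat at 85 °C for your standard time. Check incorporation by radio-TLC.
6. Remove the Boc group and tert-butyl ester with acid, then neutralize.
7. Purify the tracer and formulate it in a buffer suitable for the cells.
8. Confirm identity against the nonradioactive reference, and measure radiochemical purity and activity concentration.

Commissioning a trityl precursor or developing a new elution would cost time without improving the stereochemistry. Keep the Boc ester and the hydroxide, and run the synthesis as you have described it.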